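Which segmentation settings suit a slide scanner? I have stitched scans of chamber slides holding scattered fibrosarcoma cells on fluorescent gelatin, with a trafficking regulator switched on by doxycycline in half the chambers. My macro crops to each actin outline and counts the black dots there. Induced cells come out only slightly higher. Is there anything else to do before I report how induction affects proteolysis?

Cells can digest gelatin they never touch by releasing protease on vesicles, and that digestion can change much more than digestion beneath them. Your cropping discards it, while pooling would dilute it. Keep two counts: dots inside outlines per degrading cell, and dots outside divided by cell-free area. Match cell density, and use an unseeded chamber as background. Then track induced and uninduced cells on that same gelatin, since crawling cells leave dots behind. If the group with more outside dots is no faster, extra travel is unlikely, though secretion still needs direct evidence.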